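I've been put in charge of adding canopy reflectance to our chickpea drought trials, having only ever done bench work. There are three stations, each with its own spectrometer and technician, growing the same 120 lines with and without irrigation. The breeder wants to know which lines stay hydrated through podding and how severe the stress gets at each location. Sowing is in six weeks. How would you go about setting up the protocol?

I'd write one shared protocol and bring all three technicians and spectrometers together before sowing, because otherwise instrument differences will look like differences in site stress. Even within one model, different mirrors or gratings can offset a 970 nm index despite white referencing, so record each unit's optics. Scan the same 20 to 30 patches of vegetation simultaneously, lush to wilted. Correct to one unit using the mean difference, or Deming regression if it varies with wetness, and verify on fresh patches. Repeat after harvest or any repair.

Use an alpha-lattice with two, preferably three, replicates per water regime. Save full spectra, with (R970 − R900)/(R970 + R900) as your water index and NDVI to track cover.

Warm up for 30 minutes and scan dry canopies under clear skies within two hours of solar noon. Point straight down from about 70 cm above the canopy with a 25° view, giving a 30 cm footprint over the row. Take five readings per plot, with white and dark references every 10 minutes. Work block by block, weekly from flowering, at a consistent interval after irrigation.

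Rank lines within stations, accounting for flowering date and cover, since late, leafy lines look wetter. For site severity, use dry versus irrigated contrasts on the corrected scale, backed by soil moisture, yield loss and midday leaf relative water content on six shared checks.

Canopy temperature is a good alternative for detecting early stress once rows close. If the instruments can't meet, circulate one as the reference. Either way, rehearse a full session, as 480 plots can fill the midday window.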